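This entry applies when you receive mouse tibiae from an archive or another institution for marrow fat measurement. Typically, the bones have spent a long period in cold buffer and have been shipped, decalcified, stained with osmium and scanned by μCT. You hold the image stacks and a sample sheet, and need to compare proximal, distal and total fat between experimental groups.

The signal comes from osmium bound to whatever lipid remains inside the bone. A proximal cortical rupture lets marrow out, depressing proximal and total readings enough to mask real effects while sparing distal ones.

1. Log storage, transport and batch, because handling is suspected, though the evidence is slight.
2. Inspect every stack blind, with the faint cortex visible, because good distal staining cannot certify a specimen.
3. Mark ruptures before interpolation, which can bridge them. Require a split wall with lost or escaping marrow, since vascular canals and scant fat occur naturally.
4. Apply one threshold above and below the tibia-fibula junction, so that readings are comparable.
5. Count ruptures per group and compare damaged with intact bones by region, within sex and treatment, to expose bias in your own set.
6. **Restrict primary proximal and total results to intact bones**, because normalising cannot restore lost fat. Keep undamaged distal values if the comparison agrees.
7. State regional sample sizes. Where no intact bones remain, present proximal and total values as lower bounds, because the loss is unknown.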